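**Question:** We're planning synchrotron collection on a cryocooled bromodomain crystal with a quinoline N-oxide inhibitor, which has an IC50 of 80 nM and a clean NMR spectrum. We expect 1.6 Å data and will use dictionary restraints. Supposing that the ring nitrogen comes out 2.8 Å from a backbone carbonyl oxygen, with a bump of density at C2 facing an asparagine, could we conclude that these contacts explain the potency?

**Best answer:** Your assay and your structure see the compound after very different treatments, and only one involves ionising radiation. When a readout is reactive, what it shows may be its own product. For instance, protein pairs linked through sulfur can run as single subunits after labelling for a gel, probably because labelling cuts the link. The gel then misreports their earlier state.

Your equivalent would be the oxygen migrating from nitrogen to C2, which quinoline N-oxides can undergo in crystals, apparently in the beam. How often is unknown. The resulting 2-quolone has an N–H that would suit your carbonyl and an oxygen that would fill your bump, so you could be crediting the inhibitor with another molecule's interactions.

A clean NMR spectrum can't exclude this. Make a simulated-annealing omit map, check that the ring isn't flipped, and see where the oxygen is attached. Then refine the N-oxide and the quolone identically, each with its own dictionary, comparing difference peaks and oxygen B-factors. If the quolone fits, deposit it, say that you added the N-oxide, and leave those contacts out of your explanation of the 80 nM.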